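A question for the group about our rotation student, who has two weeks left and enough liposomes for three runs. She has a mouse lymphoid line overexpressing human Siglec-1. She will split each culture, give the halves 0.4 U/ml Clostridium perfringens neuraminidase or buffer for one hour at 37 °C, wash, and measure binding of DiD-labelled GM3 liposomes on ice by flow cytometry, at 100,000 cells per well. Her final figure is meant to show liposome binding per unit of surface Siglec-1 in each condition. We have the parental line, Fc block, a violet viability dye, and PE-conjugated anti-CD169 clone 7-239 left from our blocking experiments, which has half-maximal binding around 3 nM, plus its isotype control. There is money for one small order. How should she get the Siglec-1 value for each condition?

The easy route is to use the 7-239 we have. Since it blocks ligand binding, I wouldn't put it in with the liposomes, but sister wells solve that without using any liposomes. Fc binding and dead cells are covered, and the parental line gives the background.

Could the cells deplete the antibody? Assuming a million receptors per cell and 100 µl per well, I get about 1.7 nM receptor. Staining at an assumed 30 nM leaves ample excess and gives about 91% occupancy, so I can let that go.

But that occupancy ignores the cell's own sialic acids, which can occupy Siglec-1 and may compete with a blocking antibody. Neuraminidase removes them from only one half. Their affinity is weak, typically around a millimolar, but their local concentration in the glycocalyx could be millimolar or higher. Merely doubling the half-maximal concentration to 6 nM lowers occupancy to 83%, and a tenfold shift lowers it to 50%. Siglec-1's long stalk and the antibody's bivalency may limit this, but I can't rule it out from a single 3 nM figure, and masking is presumably what she is testing. Treated cells could thus appear to have more receptor, and dividing by that would shrink a real gain in liposome binding.

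Could she use one value from before the split? That assumes surface levels stay equal through an hour at 37 °C with or without enzyme, which is unmeasured. More 7-239 might overcome competition, but restoring occupancy after a tenfold shift takes 300 nM, a lot to ask of leftover PE conjugate.

I'm fairly confident the order is best spent on a PE-conjugated, non-blocking anti-CD169 that binds outside the N-terminal sialic acid binding domain, although bias with 7-239 remains only a risk. She should first titrate it to saturation on both treated and untreated cells, then use the parental-subtracted median from sister wells as each condition's Siglec-1 value in every run.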